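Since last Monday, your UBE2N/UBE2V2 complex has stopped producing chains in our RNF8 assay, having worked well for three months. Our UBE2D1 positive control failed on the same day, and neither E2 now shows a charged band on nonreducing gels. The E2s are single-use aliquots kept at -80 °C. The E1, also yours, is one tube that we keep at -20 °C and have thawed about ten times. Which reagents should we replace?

Replace the E1 first, and keep your E2s. Two different E2s losing their charged bands on the same day points to the activation step they share, and E1 loses activity with repeated thawing and storage at -20 °C. Single-use E2 aliquots at -80 °C are very unlikely to fail together, and RNF8 plays no part in charging.

Make fresh Mg-ATP as well, since it's cheap and is the next most likely cause. Use an ATP stock adjusted to about pH 7. If you started a new batch of buffer or ubiquitin around last Monday, suspect that too, particularly if magnesium was left out or EDTA added.

You can check before the new E1 arrives. Mix 100 nM of the old E1, 2 µM UBE2D1 and 20 µM ubiquitin in freshly made 50 mM Tris pH 7.5, 50 mM NaCl, 5 mM MgCl2 and 2 mM ATP. Incubate for 10 minutes at 30 to 37 °C, stop in nonreducing sample buffer and load without boiling. Use fresh sample buffer, because stray DTT or mercaptoethanol would erase the charged band. If a band appears about 8 kDa above the E2, your old ATP or buffer was at fault.

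If it doesn't, repeat with new or borrowed E1 beside the old. Charging with only the new enzyme confirms the diagnosis. If both fail, try another lot of ubiquitin, which needs an intact C terminus to be activated. Should that fail too, send us the lot numbers and gel images so that we can look into it with you.

When the replacement arrives, thaw it once on ice, divide it at stock concentration into single-use aliquots of at least 5 µL in low-binding tubes, snap-freeze and store at -80 °C. Confirm that UBE2N charges, then return to your usual RNF8 conditions. UBE2V2 has no catalytic cysteine, so it won't form a charged band.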